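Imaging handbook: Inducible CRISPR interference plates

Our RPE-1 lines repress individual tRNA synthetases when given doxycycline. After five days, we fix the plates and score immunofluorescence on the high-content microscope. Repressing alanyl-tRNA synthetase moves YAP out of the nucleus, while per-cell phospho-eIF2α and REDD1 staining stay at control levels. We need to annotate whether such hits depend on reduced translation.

1. Measure synthesis in every line on day five by metabolic labeling of sister wells. Staining reports abundance just as blots do, and these markers can miss the loss of most translation.
2. Calculate (repressed − background)/(control guide − background) per cell. Cycloheximide-blocked wells supply the background, removing signal unrelated to synthesis.
3. Where synthesis drops, bracket that drop with cycloheximide for five days, refreshing daily, because cells adapt over time. Confirm with lactimidomycin.
4. Image YAP again. Nuclear exit means reduced translation could explain the hit. Unchanged localization makes general inhibition unlikely.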